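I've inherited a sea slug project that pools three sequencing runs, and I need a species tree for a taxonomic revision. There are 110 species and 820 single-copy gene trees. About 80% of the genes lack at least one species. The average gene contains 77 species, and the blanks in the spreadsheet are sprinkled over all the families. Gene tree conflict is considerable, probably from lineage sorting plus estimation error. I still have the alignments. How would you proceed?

I would make the conventional choice, hybrid weighted ASTRAL. What matters is the share of species absent from each gene, and 77 present out of 110 puts that at 30%. Your 80% figure merely counts genes with any gap at all.

If a typical gene held only about 22 species or fewer, weighted ASTRAL could lose its edge, and I would ask for Asteroid and unweighted ASTER runs next to ASTRAL-III. If loci were each limited to one part of the phylogeny, I would prefer support-weighted ASTRID. Your spreadsheet shows neither pattern, so you can expect weighting to help with the estimation error.

Start by using the alignments to obtain aBayes supports for all 820 trees, retaining even the weakest branches. Map each support s onto a zero-to-one scale with (3s − 1)/2. Feed the resulting trees and their branch lengths to hybrid weighted ASTRAL, and base the revision on its output. For a quick second opinion, pass the same trees through weighted ASTRID and note any disagreement before renaming a group.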